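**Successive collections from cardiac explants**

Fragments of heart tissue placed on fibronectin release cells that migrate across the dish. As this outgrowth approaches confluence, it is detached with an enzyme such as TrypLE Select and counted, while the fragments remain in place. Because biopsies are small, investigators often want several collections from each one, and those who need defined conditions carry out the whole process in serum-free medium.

The natural first choice is to rinse and refeed. However, even brief digestion can leave the plastic poorly adhesive, probably by removing fibronectin that defined medium does not replace. Cells keep emerging but clump or retreat, and later harvests can collapse.

Therefore, recoat after each collection instead of trusting leftover matrix. Rinse out the enzyme, cover the surface and tissue with 10 µg/mL fibronectin in saline for 30 minutes, and replace this with medium. Evidence is limited and the need may vary between setups, so check against dishes that are only refed.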